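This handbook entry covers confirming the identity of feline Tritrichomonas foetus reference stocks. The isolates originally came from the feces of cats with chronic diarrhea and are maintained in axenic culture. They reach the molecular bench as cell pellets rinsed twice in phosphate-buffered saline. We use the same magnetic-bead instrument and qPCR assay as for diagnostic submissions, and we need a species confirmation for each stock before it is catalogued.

Direct extracts of cat feces can inhibit PCR and may benefit from a chloroform:methanol wash before lysis. These rinsed, cultured cells contain no fecal material, so use the standard procedure.

1. Lyse each pellet directly in kit buffer, staying within the input limit to avoid overloading the beads.
2. Run the normal extraction program with a blank, which reveals contamination.
3. Run qPCR with positive and no-template controls to show that the assay works.
4. Confirm the identity when the stock amplifies as expected and all controls pass.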